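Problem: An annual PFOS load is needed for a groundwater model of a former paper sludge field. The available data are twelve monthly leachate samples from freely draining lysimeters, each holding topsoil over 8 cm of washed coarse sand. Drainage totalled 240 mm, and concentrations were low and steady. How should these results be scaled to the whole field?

Multiplying concentration by drainage and area could badly understate the load, because air-water interfaces in drained sand retain PFOS. Each centimetre can delay breakthrough by roughly 65 mm of drainage, so this bed needs about 520 mm, twice what it received. That estimate could be wrong severalfold, so compare PFOS and tracer breakthrough in a spare bed under realistic unsaturated flow. Before scaling up, extract the used sand with its pore water, and add that PFOS to the leachate mass. Next time, omit the bed or keep its delay below about a tenth of expected drainage.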